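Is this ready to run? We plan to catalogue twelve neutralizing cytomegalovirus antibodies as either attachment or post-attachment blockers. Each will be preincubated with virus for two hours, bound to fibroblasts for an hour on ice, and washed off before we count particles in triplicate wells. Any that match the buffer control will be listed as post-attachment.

Not yet, because you are letting the start of a process vouch for its completion. An early sign survives any failure that comes after it, and so flatters the outcome. Bacterial spores, for instance, can keep a plasmid's resistance marker yet never show the fluorescent label it encodes, which takes several more steps.

Your early sign is virus on cold cells, probably just tethered to heparan sulfate. An antibody that prevents the firmer hold that follows could be catalogued as acting after attachment.

Unchanged binding on ice doesn't show that attachment is spared. The evidence is limited to one inhibitor, but an agent with no effect in the cold can halve the particles retained at 37°C. Add a warm arm: give virus for 20 minutes at 37°C, replace it with medium containing the same antibody, and fix 100 minutes later. Count surface and internal particles together, and score penetration separately as labelled capsids lacking envelope label. Reserve "post-attachment" for antibodies that leave totals normal at both temperatures.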